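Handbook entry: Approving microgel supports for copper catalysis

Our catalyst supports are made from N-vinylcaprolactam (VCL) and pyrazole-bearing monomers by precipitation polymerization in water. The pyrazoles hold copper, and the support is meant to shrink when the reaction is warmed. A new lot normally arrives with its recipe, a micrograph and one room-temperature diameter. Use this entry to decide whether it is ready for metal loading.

1. Flag lots made in batch from short-spacer methacrylamides. These fast monomers can shut VCL out, and near 15 mol% they can yield almost pure comonomer spheres that look perfect but ignore temperature.
2. Dialyze, dry and weigh a copper-free sample, then take its proton NMR in deuterated chloroform with a known amount of benzyl benzoate. The recipe alone cannot establish composition.
3. Integrate an unobstructed pyrazole signal above 6 ppm, where poly(VCL) does not interfere. Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), with I the integral and H its proton count.
4. Estimate VCL moles as v = (m − nM)/139.2, using sample grams m and comonomer molar mass M and neglecting crosslinker. Compare n/(n + v) with the feed to reveal enrichment.
5. Measure diameters at 20 and 50 °C. Reject lots with constant size and absent poly(VCL) signals, because they cannot switch.
6. Remake failures with a long-spacer methacrylate, which should follow the feed. Otherwise, add comonomer roughly three minutes after initiation. Retest, because delay only reduces enrichment and these rules rest on few monomers.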